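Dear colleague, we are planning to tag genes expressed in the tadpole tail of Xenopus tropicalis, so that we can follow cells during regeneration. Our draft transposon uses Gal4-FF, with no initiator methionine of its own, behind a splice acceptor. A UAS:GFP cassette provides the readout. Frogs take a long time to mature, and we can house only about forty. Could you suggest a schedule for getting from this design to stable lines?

Begin by replacing the activator with Gal4-VP16, keeping your draft only for comparison. Otherwise you could rear forty frogs and find no lines. Your trap supplies only as much Gal4 as the interrupted gene makes, fused to part of its protein, and that is probably too little for Gal4-FF. In zebrafish, such Gal4-VP16 fusions have not shown the harm associated with overexpression. This knowledge comes from one fish vector, so verify both brightness and health in frogs.

Next, inject sibling embryos with each construct, with and without transposase. The fish recipe is about 25 pg each of plasmid and transposase mRNA, which you may need to adjust. Image stage-matched tadpoles without changing the microscope settings. Those given no transposase should lack GFP. If the Gal4-FF group is visibly fainter, abandon that construct instead of requesting more housing.

Only then rear animals, choosing the brightest 20–30%. Cross the adults to a UAS reporter of another color, keep patterns showing both colors, and confirm in-frame fusions by 5′ RACE. Estimate your yield from the first crosses.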